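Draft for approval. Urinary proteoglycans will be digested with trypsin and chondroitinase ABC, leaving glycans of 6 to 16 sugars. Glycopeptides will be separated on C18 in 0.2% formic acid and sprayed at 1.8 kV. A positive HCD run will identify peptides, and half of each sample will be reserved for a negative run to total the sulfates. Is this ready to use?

Comments. The draft assigns a whole extra measurement to a delicate group. Delicacy depends on treatment, however: what breaks under forced collisions may survive becoming an ion, probably because less energy is involved. Sulfate is shed extensively in HCD, but its loss in gentle positive nanospray appears limited. You would probably spend half of each sample recovering information already in the first file.

One positive run can supply both answers. Revise as follows.

1. Drop the negative run, and collect positive MS1 at 120,000 resolution.
2. Identify peptides from HCD at 30% and 40% energy.
3. Count sulfates from the neutral precursor mass M as (M − peptide − 993.2809 − 379.1115k)/79.9568, where k counts disaccharides beyond the hexasaccharide. Subtract other modifications and adducts first.
4. Overlay precursors one sulfate apart. If substantial lighter peaks exactly track heavier ones, soften the source and treat existing counts as minimums.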